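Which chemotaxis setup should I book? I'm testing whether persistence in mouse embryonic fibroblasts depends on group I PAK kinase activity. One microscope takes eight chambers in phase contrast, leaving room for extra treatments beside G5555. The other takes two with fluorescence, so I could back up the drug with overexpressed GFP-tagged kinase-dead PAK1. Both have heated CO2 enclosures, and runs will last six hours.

Cell health on the stage would be most people's first thought, but both enclosures cover that. Consider instead how alike your drug and its backup are: each supplies a protein that binds normally but can't complete its reaction. Such molecules can pile up in signalling complexes and acquire an effect of their own, so two apparently independent methods may agree for the same misleading reason.

With PAK in fibroblasts, that effect appears to be scaffolding that boosts PI3K signalling and obscures the gradient. Mutant and drug could both reduce persistence even if catalysis were dispensable. Not every lab finds the excess signalling, so test for it.

Book the eight chambers. Beforehand, see whether G5555 changes phospho-AKT/total AKT, spreading or cortactin ring frequency, scoring at least 100 cells per replicate. Then load vehicle, G5555, 10 µM LY294002 and the two together, each with and without a gradient, after an hour's pretreatment. Blocking PI3K this way can give fibroblasts their gradient-induced persistence back.

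For each treatment, subtract persistence without the gradient from persistence with it. Make sure LY294002 alone spares that response, and that co-treatment removes any excess signalling without relieving PAK inhibition. Then ask whether G5555 still reduces the response when LY294002 is present.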